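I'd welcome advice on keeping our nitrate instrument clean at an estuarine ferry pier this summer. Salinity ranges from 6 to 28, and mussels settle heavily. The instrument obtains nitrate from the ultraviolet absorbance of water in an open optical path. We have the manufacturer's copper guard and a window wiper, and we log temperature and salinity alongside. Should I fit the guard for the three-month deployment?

Yes, fit it. Copper causes low nitrate readings in Griess analysers, where Cu(I) apparently destroys the diazonium intermediate on the way to the dye. Your sensor reads nitrate's own ultraviolet absorbance, so there is no such intermediate to lose and no reason to give up copper.

Install the guard and wiper as directed, leaving the light path clear and well flushed. Check the blank in pure water, apply the normal temperature and salinity corrections, and take your routine bottle samples when you visit to clean the windows.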